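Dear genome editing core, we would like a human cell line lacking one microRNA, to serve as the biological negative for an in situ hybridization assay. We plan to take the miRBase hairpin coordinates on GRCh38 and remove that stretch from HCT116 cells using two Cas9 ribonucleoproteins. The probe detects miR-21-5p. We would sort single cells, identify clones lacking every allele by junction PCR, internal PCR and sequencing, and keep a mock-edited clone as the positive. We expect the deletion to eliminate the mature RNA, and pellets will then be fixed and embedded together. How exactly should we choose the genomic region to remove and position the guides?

Removing a microRNA hairpin should abolish its mature product, so I ask how a verified deletion clone could still stain. A second genomic source would do it, but human miR-21-5p comes from one locus, MIR21 on chromosome 17. Sharing a seed, as miR-590-5p does, should not be enough to bind a full-length probe under stringent conditions. A retained, inverted or reinserted copy is more plausible, but the internal PCR and junction sequencing address that. Existing mature RNA is stable, yet clonal expansion will dilute it away.

Could the deletion damage something that matters? MIR21 sits at the 3' end of VMP1, downstream of its coding sequence, so a large excision could disturb that gene. A compact one spares the coding exons, and a modest change in VMP1 expression would hardly compromise a staining control. I also expect HCT116 to tolerate losing miR-21.

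That leaves the geometry. The annotated hairpin is about 72 bases long and contains both mature arms, so its coordinates are a sound target. Cas9 cuts about three bases from the PAM, which means I should position the actual cuts, rather than merely the protospacers, on either side of it. Leftover flanking sequence cannot regenerate the mature RNA, so there is no need to remove the promoter or the whole primary transcript.

I am confident the plan can proceed as proposed. Take the GRCh38 hsa-mir-21 hairpin and choose one specific guide cutting roughly 10 to 50 bases beyond each end, letting guide quality decide the exact positions. This removes about 90 to 170 bases. Put the junction primers a few hundred bases outside the cuts and the internal primers within the deleted stretch. Clones lacking every copy should make a true biological negative beside the mock-edited pellet.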